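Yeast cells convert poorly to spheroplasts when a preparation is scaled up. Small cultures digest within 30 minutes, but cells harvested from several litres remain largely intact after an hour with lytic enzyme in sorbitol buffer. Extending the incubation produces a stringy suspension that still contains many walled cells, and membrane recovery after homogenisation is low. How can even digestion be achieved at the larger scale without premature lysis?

The likeliest cause is too little enzyme per cell, compounded by poor mixing in a thick slurry. The stringiness is DNA from cells that have already burst, so longer incubation will only make it worse. Match the small preparation's cell concentration and enzyme dose per OD unit. A reasonable start is 50 OD600 units per ml with 0.1 to 0.2 mg/ml Zymolyase 100T in 1.2 to 1.4 M sorbitol, 50 mM potassium phosphate, pH 7.5. Disperse the pellet completely in prewarmed buffer, then swirl gently at 30 °C in wide flasks.

Large cultures also tend to be harvested later, when walls are tougher. Collect at an OD600 of about 1 or below, wash, and pretreat for 10 to 15 minutes in 100 mM Tris, pH 9.4, with 10 mM fresh DTT.

To distinguish these causes, digest an aliquot of the large harvest under your small-scale conditions. Success implicates dose, mixing or temperature, while failure points to the cells or the enzyme stock.

Every ten minutes, dilute samples 1:100 into water and into sorbitol buffer. Stop when the OD in water has fallen by about 80%; a large fall in sorbitol signals premature lysis. Chill, pellet at about 1,500 g, and wash gently in sorbitol buffer to remove the enzyme's proteases. If digestion remains uneven, run parallel batches at the size that works.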